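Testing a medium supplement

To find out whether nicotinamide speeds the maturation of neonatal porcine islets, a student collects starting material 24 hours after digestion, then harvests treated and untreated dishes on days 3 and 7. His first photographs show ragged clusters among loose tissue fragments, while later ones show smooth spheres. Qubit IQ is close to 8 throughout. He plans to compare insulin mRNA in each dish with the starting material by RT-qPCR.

The loose fragments at 24 hours are probably acinar tissue, which is rich in RNase and mostly disappears by the third day. RNA harvested this early, or at isolation, must be considered degraded until tested. Its RNA integrity number (RIN) tends to lie near 2 to 3, although preparations vary widely. Measured against such material, both groups could seem to gain insulin mRNA.

An IQ of 8 offers little protection. The score can overrate fragmented RNA, possibly because ribosomal fragments retain enough structure to bind the dye. That explanation is untested, and the discrepancy itself rests on little evidence. Relying on IQ would first require showing that it follows RIN and reference Ct down to severely damaged islet samples.

The student should therefore measure RIN by automated electrophoresis before reverse transcription, seeking closely matched values of at least 7 and rejecting those below 5. Plotting raw reference Ct against RIN at equal input helps him judge intermediate cases. If the starting material fails, he should report its exclusion and compare the passing dishes from days 3 and 7.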